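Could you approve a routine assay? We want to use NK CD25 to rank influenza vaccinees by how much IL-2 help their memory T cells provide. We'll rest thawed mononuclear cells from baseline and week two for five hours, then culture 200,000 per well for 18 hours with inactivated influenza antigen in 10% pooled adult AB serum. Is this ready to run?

Your ranking treats one marker as a gauge of one input, in a mixture containing several. Whenever another input drives the marker and is supplied equally to every sample, the gauge can stay still while the quantity of interest changes.

Here the competing input is anti-influenza IgG in the pool, which supports CD25 and CD107a even before vaccination. Although CD25 belongs to the IL-2 receptor, its induction in this assay depends on IgG and type I interferon, with no detectable need for IL-2. You could therefore rank good helpers as nonresponders.

Make NK IFN-γ your endpoint before starting. Run intact and protein G-depleted portions of one serum lot, subtract matched no-antigen controls, and compare visits within each medium. Stratify by cytomegalovirus status, since seropositive donors tend to gain little IFN-γ. If you also want the antibody contribution, read CD107a with paired plasmas on the same baseline cells, one vaccine type at a time.

Experience elsewhere is mixed, so first check that anti-IL-2 reduces IFN-γ relative to an isotype control, and that depletion spares IFN-γ while reducing CD25.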